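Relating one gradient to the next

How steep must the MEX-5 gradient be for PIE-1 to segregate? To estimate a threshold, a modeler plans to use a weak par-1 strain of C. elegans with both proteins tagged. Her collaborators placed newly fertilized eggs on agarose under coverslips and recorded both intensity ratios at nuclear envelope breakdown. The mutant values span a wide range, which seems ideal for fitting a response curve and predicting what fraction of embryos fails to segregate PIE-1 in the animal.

A weakly polarizing zygote's gradient can depend on whether it was compressed while polarity formed. The range here, and hence the predicted failure fraction, may partly reflect mounting, even if wild type looks normal.

Before fitting, collect embryos that polarized in utero. Stage all genotypes by transmitted light upon mounting, requiring that maternal pronuclear migration has already begun. The presence of two pronuclei does not establish this, and younger embryos must not be aged on the pad. Because the effect is known from only one mutant, also compare the new ratios' mean and spread with the old.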